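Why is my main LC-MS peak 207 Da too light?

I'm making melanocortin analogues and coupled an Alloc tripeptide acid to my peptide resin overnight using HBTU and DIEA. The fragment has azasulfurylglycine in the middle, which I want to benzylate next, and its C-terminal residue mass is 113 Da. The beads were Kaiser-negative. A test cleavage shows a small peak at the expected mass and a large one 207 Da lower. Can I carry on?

That gap matches loss of azasulfurylglycine (94 Da) plus your C-terminal residue (113 Da). Your fragment apparently split during activation and attached just its Alloc-bearing first residue, which also explains the Kaiser result. Those chains are blocked, so start with fresh peptide resin.

The fix is temporary Fmoc on the sulfonyl-bound hydrazide nitrogen. Its deprotonation is the suspected, unproven cause. Simply switching to base-free DIC can give a sulfahydantoin instead, which would show in the filtrate 18 Da below your acid.

Return to the Alloc tert-butyl ester and react it with Fmoc-OSu/sodium carbonate (1.2/1.4 equivalents) in aqueous dioxane, allowing an hour at 0 °C and 18 hours at ambient temperature. Following chromatography, remove the ester in 1:1 TFA/dichloromethane for 90 minutes. Run an 18-hour coupling in DMF using acid, DIC and HOBt at 1.25 equivalents each.

Cap with acetic anhydride and confirm the intact product by LC-MS. Only then take Fmoc off (20% piperidine/DMF, two half-hour treatments). You can now benzylate, with Alloc still guarding the N-terminus.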